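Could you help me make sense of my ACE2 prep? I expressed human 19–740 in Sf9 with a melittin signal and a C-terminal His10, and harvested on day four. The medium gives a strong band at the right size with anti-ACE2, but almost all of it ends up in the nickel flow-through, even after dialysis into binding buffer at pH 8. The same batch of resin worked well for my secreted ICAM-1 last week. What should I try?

My best bet is that ACE2 has trimmed off its own His tag. It is a zinc carboxypeptidase, and 19–740 can remove C-terminal tag residues during culture. Other proteases can also cut the shedding region at roughly 697 to 716. Either way, the band would still look right with anti-ACE2. Dialysis and the ICAM-1 result make medium interference or bad resin less likely.

Blot the medium, flow-through and eluate with both anti-His and anti-ACE2, using your ICAM-1 as a positive control if it is His-tagged. Strong ACE2 with little His signal in the flow-through points to tag loss. If you haven't already, sequence the end of the insert to confirm that the tag is in frame with no intervening stop.

If you don't need activity, introduce T371W, which blocks the substrate pocket and preserves the tag and dimer. For active enzyme, end the construct at residue 615, which retains spike binding but gives a monomer. For an active dimer, try moving the tag to just after the signal peptide, then check that it stays dimeric. Or add 1 mM EDTA at infection and use EDTA-resistant resin, accepting roughly a tenth of the mutant's yield. Dilute out the EDTA and assay with 10 µM zinc chloride.

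Inhibitors at harvest come too late for self-trimming. If other proteases contribute, harvest at 48 to 60 hours with viability above about 80%, add inhibitors including E-64 for the baculovirus cathepsin, and purify cold the same day. A cathepsin-deleted bacmid also helps.

If the flow-through is strongly His-positive, the tag is probably poorly accessible, or some competitor survived dialysis. Batch-bind a small, freshly desalted sample without imidazole for two hours, with and without 6 M urea. Binding in both suggests a buffer or contact-time problem, so use those native conditions for the rest. Binding only in urea suggests a hidden tag, which calls for a flexible linker or a tag at the other end.

Keep the flow-through, because clipped ACE2 is probably still active. You can recover it on a Q column at pH 8, loading in about 25 mM NaCl and eluting with a gradient to 500 mM, followed by Superdex 200.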